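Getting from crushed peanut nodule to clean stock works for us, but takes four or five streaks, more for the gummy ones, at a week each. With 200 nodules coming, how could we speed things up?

Replace the early streaks with dispersal and dilution plating, since gum carries contaminants along. That often gets you there in two or three rounds.

1. Vortex each surface-sterilised, crushed nodule with glass beads in saline with 0.05% Tween 80 for a minute. Pellet and wash gummy samples.
2. Dilute tenfold in 96-well plates and spread three dilutions on Congo red yeast mannitol agar at 28°C. Cutting mannitol to 1 to 2 g/L reduces gum.
3. Mark early colonies as likely contaminants, since peanut bradyrhizobia usually take five days or more. Pick later ones while small, under a dissecting microscope.
4. Disperse and replate, then freeze provisional stocks in 20% glycerol. Check purity on nutrient and yeast mannitol agars, reworking only failures. Any that keep giving two colony types may be two organisms that streaking won't separate. Vortex a colony at full speed for five minutes in buffer with sodium deoxycholate (dilute enough that both survive), replate and check that each breeds true.

Try a dozen nodules first to find the useful dilutions.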